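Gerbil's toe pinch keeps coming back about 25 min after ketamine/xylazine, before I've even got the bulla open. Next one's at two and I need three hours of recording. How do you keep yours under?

Redose by the clock, because 25 minutes of surgical depth is common with this mix in gerbils. A typical induction is ketamine 100 mg/kg with xylazine 4 to 5 mg/kg IP. Give a quarter to a third of the ketamine dose at about 20 minutes, then every 20 to 30 minutes, adding a similar fraction of the xylazine only about hourly, since it depresses heart rate and breathing. Check these against your protocol, or call the vet before two.

Place a subcutaneous butterfly before surgery so you can dose without disturbing the electrode, and infiltrate the incision with dilute lidocaine, up to 4 mg/kg, keeping it out of the bulla. Hold her at 37 to 38 °C, supply oxygen, and give about 0.5 mL of warm saline hourly.

Check the pinch every 10 minutes. If it returns, stop, top up and wait until it's gone. If breathing turns slow or shallow, hold the next dose. An animal that never gets fully deep suggests a misplaced injection or an old mixture, so make it fresh today.

If top-ups don't hold, add 0.5 to 1% isoflurane if approved, and log it because it can alter auditory responses. For future terminal recordings, ask about a syringe pump or urethane, both of which give steadier depth.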